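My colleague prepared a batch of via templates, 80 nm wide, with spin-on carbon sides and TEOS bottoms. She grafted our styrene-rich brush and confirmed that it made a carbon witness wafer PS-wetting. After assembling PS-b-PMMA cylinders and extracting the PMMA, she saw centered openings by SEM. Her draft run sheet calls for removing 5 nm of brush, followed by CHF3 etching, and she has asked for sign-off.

The polymer allowance needs revisiting, since the carbon witness speaks only for the walls. Identically brushed TEOS can remain PMMA-wetting. Rather than anchoring the cylinder, it then gathers a separate PMMA coating, topped by enough attached PS to block the via for tens of nanometers. A 5 nm etch would stop inside that plug.

Before sign-off, she should section a developed via for TEM and set a directional oxygen etch to residue thickness divided by in-hole rate, plus overetch. She should also verify that this leaves sufficient mask for CHF3.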